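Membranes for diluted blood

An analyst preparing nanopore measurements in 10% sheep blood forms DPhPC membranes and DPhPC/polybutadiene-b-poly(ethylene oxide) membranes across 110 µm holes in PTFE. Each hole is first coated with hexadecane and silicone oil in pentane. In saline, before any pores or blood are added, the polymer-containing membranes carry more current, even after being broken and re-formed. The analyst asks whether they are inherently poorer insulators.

Identical coatings do not guarantee comparable seals. These hybrids reportedly leak with hexadecane/silicone oil but seal with hexadecane alone, while pure DPhPC works with either. Re-forming a membrane leaves that oil in place.

Before judging the polymer, remake both types on silicone-free equipment pretreated with 4% v/v hexadecane in pentane. Verify bilayer capacitance and compare G = [I(V) − I(0)]/V, aiming below 0.1 nS. Because the evidence is qualitative and concerns one copolymer, test both compositions with both coatings. Leakage confined to hybrids with silicone oil identifies an unsuitable pretreatment.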